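A pharmacologist would naturally assume that weakening DNMT1, the enzyme that maintains DNA methylation, sensitises cells only to demethylating drugs. Yet with scarce, truncated enzyme, other drugs can awaken genes that remain methylated. Probably its recruitment of repressors has suffered too.

A modeller likewise expects that scrambling a trained network's connection strengths will erase only learned wiring. It can also leave busy neurons short of inhibition, probably destabilising them, so the wiring's value is overstated. Each intervention takes away more than its label says.

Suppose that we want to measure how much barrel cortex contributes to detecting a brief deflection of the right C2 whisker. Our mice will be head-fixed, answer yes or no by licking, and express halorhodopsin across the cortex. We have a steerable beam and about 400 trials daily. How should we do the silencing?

Lighting only the left cortex would be labelled "removing evidence". But as with the scrambled network, a balance probably goes too, here between rival downstream circuits. Contralateral silencing can incline mice toward "no", and ipsilateral silencing toward "yes". Treat the latter as neutral, and cortex looks more necessary than it is. The literature is divided, so find out in your preparation.

Give roughly 12% of trials each to contralateral, ipsilateral and bilateral silencing, 10% to light off the brain, and the rest to no laser. Match light per site, include zero amplitude, and fit bias and sensitivity separately. If the opposing biases cancel bilaterally, estimate cortex's contribution from the bilateral sensitivity loss relative to no laser.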